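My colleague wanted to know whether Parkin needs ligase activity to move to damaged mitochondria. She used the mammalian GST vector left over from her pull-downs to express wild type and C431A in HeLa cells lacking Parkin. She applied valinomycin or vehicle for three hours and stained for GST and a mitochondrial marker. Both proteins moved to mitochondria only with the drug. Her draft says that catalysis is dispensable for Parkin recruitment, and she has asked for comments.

The images may be sound, but they support that sentence only for a GST fusion. Parkin normally builds its own landing sites by attaching ubiquitin for PINK1 to phosphorylate. A dimeric tag lets dead Parkin accumulate without this loop, probably by delivering two molecules per site and perhaps by strengthening attachment. Her wild-type control could not expose this, since it translocates anyway.

The essential repair is to repeat the experiment with HA-tagged wild type and C431A beside the GST pair. She should expect poor recruitment of HA-C431A, which would reverse her conclusion. She should also introduce A320R into GST-C431A, where it should eliminate the signal by disrupting phospho-ubiquitin binding. Each construct needs drug and vehicle wells, with over 100 cells scored per condition in each of three experiments.

If those expectations are met, the draft should say that efficient recruitment requires catalysis unless Parkin is made to self-associate. Such overexpression results in a single line would not show that the fusion arrives at a normal rate or restores mitophagy.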